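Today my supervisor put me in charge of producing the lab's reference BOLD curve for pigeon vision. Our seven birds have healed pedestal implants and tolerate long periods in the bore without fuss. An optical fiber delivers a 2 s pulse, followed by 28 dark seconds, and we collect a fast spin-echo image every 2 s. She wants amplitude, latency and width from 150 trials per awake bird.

The conventional choice would be passive viewing with no rewards, but pigeons this relaxed shut their eyes. I could end up with beautifully still images of a sleeping bird, and too few alert trials to rescue.

Instead, I want each pulse to announce a drink. Once the ethics amendment is through, cage water comes off overnight and goes back after the scan. I need a beak-tip receptacle with inlet and suction pumps, offering about 0.2 ml for one second of every pulse. The bird won't have to earn it, but I must see it drink there before starting.

Will swallowing blur things? It shouldn't, because the pedestal holds the skull while the mandible moves.

Will it activate other tissue? Yes, including the nucleus basalis, so I'll keep a piezoelectric jaw record, pick entopallial voxels from the first 30 trials, and build the curve from the other 120.

I'll label it a light-plus-water response, since simultaneous events can't be regressed apart. I have no firm figure for what dozing costs. If she needs vision alone, I'll watch the eyes and intersperse pulses without water and water without pulses.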